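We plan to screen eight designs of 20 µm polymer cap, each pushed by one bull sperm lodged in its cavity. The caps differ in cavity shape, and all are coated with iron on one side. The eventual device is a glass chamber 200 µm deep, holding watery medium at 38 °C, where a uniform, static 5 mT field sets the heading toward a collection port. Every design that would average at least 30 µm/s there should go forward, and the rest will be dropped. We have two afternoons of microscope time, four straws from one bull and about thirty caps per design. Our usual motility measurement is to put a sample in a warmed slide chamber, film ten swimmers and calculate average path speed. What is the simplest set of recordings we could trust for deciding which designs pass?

The pass mark is an absolute speed in the device, so a shortcut is safe only if it leaves that speed unchanged.

Motility slides are commonly 10 to 20 µm deep, which could pinch a 20 µm cap. Even a somewhat deeper slide changes wall drag and the flagellar beat, so the depth needs to match.

It is tempting to omit the magnet, because a uniform field exerts no net pull and 5 mT should not affect the sperm itself. However, it does exert torque on the iron. Bull sperm roll and yaw as they swim, and a cap held in alignment may resist those movements, depending on its magnetic axis and how tightly it grips the head. Speed could rise or fall, and since grip depends on cavity shape, a correction measured on one design need not transfer to another. The field must therefore be on, and field-off recordings add nothing to this decision.

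Declining vigour after thawing and differences between straws could also masquerade as design effects, but sharing each straw among all designs handles both. Using one bull limits generality without biasing the comparison.

Ten swimmers will settle only clear cases. If the standard deviation were 10 µm/s, the 95% margin would be about 2.26 × 10/√10 ≈ 7 µm/s.

I would record all eight designs in one condition: a 200 µm glass chamber holding the device medium at 38 °C, with the uniform 5 mT field on. Use two straws per afternoon, loading about seven caps per design from each. Film each coupled swimmer for about ten seconds, including slow and stalled ones, and average their progress along the field direction, since path speed can credit sideways wobble. Aim for ten per design on the first afternoon, then spend the second mainly on designs near the threshold. Advance those averaging at least 30 µm/s.

As precautions, change the design order between straws, and use coils or a magnet arrangement checked for uniformity, since a gradient would pull on the iron. I am confident this will sort clearly fast and slow designs, but calls within a few µm/s of the threshold will remain uncertain.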